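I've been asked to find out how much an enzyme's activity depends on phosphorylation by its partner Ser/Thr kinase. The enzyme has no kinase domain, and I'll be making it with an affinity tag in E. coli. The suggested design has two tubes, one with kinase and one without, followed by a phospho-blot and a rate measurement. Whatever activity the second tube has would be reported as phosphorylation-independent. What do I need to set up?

The second tube bothers me. It tells me what happens when I add no phosphate, but nothing about what is already attached. The ubiquitin ligase SINA2 has no kinase domain either, yet it comes out of E. coli phosphorylated and owes much of its in vitro activity to that. If the host's kinases are responsible, they could act on my enzyme as well. I need to take phosphate off and put it back.

First I'll dialyze the prep against 1,000 volumes of 20 mM MOPS pH 7.5, 1 mM DTT, and save some as purified. A second portion gets lambda phosphatase in its reaction buffer for two hours at 30 °C. A mock goes beside it without phosphatase, since two warm hours alone could cost me activity.

Next I must remove or inhibit the phosphatase, or it will undo the kinase's work. Some of the stripped enzyme then gets the partner kinase for one hour at 30 °C in 50 mM HEPES-KOH pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP, with a kinase-dead reaction in parallel.

I'll put equal amounts of everything through a phospho-Ser/Thr blot, a tag blot and the rate assay. Were this a ubiquitin ligase, I'd also make sure the kinase wasn't being ubiquitinated and counted as product.

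If signal and rate both fall with phosphatase and recover with kinase, I can say that phosphorylation supports activity. I'd want to try mutants of the candidate sites before writing "requires". The original two tubes might well show stimulation, but they can't tell me what the starting rate rests on, and that is my assignment.

So I'm ordering lambda phosphatase today, and if it brings either readout below the mock, the dephosphorylated enzyme becomes my baseline.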